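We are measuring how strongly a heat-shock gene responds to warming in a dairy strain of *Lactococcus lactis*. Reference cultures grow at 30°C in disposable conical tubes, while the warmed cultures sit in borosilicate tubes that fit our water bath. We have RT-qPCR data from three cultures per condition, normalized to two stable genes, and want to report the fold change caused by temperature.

Let baseline expression be B, the temperature effect T, and the disposable tube's effect V. Your measured ratio is BT/(BV) = T/V, which equals T only when V is one.

That assumption can fail: some plastics raise *Rhodococcus equi* vapA transcript tens of times at a normally repressing temperature. The evidence is narrow and establishes no bias in *Lactococcus*, so measure V. Grow replicates in glass and each plastic lot at 30°C, with matched fill and agitation, and divide normalized expression in plastic by that in glass. Use glass references until a lot gives one within replicate variation.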